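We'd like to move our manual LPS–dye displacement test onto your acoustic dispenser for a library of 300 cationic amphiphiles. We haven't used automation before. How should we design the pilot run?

Start with a controls-only plate, then about 20 compounds spanning your manual results, run on two days.

Use black, nonbinding 384-well plates and keep your manual buffer and concentrations. Dispense DMSO stocks from acoustic-qualified source plates (40 nL of 10 mM gives 10 µM in 40 µL), backfill to equal DMSO, then add premixed LPS and dye by bulk dispenser. Aqueous amphiphile stocks transfer less reliably, so test those first.

Fill the control plate with half vehicle and half saturating polymyxin B, aiming for Z′ above 0.5. Then run duplicate eight-point curves, with controls on every plate and LPS-free wells to catch fluorescence interference. With surfactant-like compounds, the signal can fall at high doses despite clean controls, probably because micelles formed with LPS quench the dye, so choose screening doses and fit potencies on the rising portion.

Proceed if potencies fall within about threefold of your manual values. Spin plates to remove bubbles, and check the transfer log, since missed drops look like inactive compounds.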